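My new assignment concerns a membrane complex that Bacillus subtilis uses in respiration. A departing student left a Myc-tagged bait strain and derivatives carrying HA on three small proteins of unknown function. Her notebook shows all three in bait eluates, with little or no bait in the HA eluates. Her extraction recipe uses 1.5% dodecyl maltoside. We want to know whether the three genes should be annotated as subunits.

Above all, I need to see whether these proteins run with the bait on a native gel. I will extract crude membranes mildly, aim for a crisp bait band and detect both tags, with the untagged parent in a neighbouring lane. Without that lane, a heavy background band from anti-HA could fool me three times over.

The nearly empty reverse eluates carry no weight against membership, since one-way recovery happens with bona fide subunits. If her forward result holds against a no-bait control and the native positions agree on repetition, I will annotate the gene as a subunit.

I also distrust 1.5% detergent, which might wash a protein out of a complex that still looks whole. If one is missing, I will try 1%, 0.5%, 0.1% and 0.05%, watching both candidate and soluble bait. Only continued absence would justify tagging the opposite end or recording mere association.

Reports differ enough that none of this is guaranteed in Bacillus. Taking a known subunit through the same series will show me how far to trust it.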